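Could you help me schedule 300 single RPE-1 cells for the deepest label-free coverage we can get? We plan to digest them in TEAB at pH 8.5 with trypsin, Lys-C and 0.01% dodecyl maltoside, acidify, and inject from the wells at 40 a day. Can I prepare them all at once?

Waiting time depends on the least stable groups in a sample, and your mix does nothing to control them. Groups left to link or oxidize can escape a search that expects one mass. That is probably why such digests can lack cysteine peptides. Your queue could look stable simply because they were missing from the start.

Settle the mix first. Add fresh dithiothreitol (DTT), starting at 1 mM, omit alkylation, and acidify promptly after digestion to about pH 2, which should preserve the free thiols. Keep plates cold and search with unmodified cysteine. You may gain roughly 18% in precursors and 8% in proteins, but not every lab benefits, so run a pilot against DTT-free wells, in random order and without match-between-runs.

Long storage is unproven, so also plot cysteine precursors against waiting time. If they fall, check the pH and make batches small enough to finish before the decline.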